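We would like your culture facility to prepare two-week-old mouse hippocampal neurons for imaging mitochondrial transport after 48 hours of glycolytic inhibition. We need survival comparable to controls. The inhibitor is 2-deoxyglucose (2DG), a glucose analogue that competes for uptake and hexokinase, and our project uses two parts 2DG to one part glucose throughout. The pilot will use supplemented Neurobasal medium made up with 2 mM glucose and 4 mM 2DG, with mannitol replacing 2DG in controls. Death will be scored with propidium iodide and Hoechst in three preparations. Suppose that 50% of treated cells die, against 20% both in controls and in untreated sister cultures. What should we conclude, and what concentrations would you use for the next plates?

Let's start with what the controls tell us. They die no more than untreated sisters, so neither 2 mM glucose alone nor the added osmolarity explains the excess. Assuming the three preparations agree, this treatment takes survival from 80% to 50%, and transport measured in the survivors would be hard to interpret.

The natural response is to halve the 2DG, but your fixed ratio means halving glucose too. For competing sugars, that brings no relief. Taking a transport half-saturation of about 1.5 mM and similar affinities, glucose entry is roughly 2/(1.5 + 2 + 4), or 27% of maximum. At 1 and 2 mM it falls to 22%, while at 10 and 20 mM it is 32%. So the starting competition changes little, and going lower makes the supply worse.

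Then consider what happens over 48 hours. Half a millilitre at 2 mM holds one micromole of glucose. If 100,000 cells each use around 0.1 picomole an hour under inhibition, they remove about half of it. Those figures are guesses, but plausible ones. Glucose is continually consumed, whereas 2DG is mostly trapped as its phosphate in a tiny cell volume and barely depleted from the medium. Your two-to-one ratio could drift to four-to-one or beyond. Controls can keep scavenging dwindling glucose, but treated cells must do so against an increasing excess of competitor. Starting at 10 mM, the same consumption moves the ratio only to about 2.2.

Would 30 mM total sugar be an osmotic problem? Standard Neurobasal contains 25 mM glucose, so probably not, if we start from glucose-free medium. The remaining risk is toxicity from 2DG itself, through phosphate trapping or disturbed glycosylation, although with uptake near saturation, five times the concentration should not mean five times the entry.

So the pilot shows that this recipe is toxic, without showing that your ratio must be. I am moderately confident that raising both sugars will help. I would use 10 mM glucose with 20 mM 2DG, against 20 mM mannitol controls, and check that lactate output still falls.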